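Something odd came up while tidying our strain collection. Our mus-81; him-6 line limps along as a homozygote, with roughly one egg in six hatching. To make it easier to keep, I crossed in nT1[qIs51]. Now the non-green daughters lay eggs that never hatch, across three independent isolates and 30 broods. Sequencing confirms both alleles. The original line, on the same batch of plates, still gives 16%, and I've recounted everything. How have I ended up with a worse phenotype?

The likeliest cause is nT1. Deriving mus-81; him-6 from an nT1 stock can make it look completely lethal, even though the non-green daughters no longer carry the balancer. The reason is unknown, and genetic background may contribute. Isolates sharing that history can't expose the bias, however many broods you count, so your 16% is probably nearer the truth.

Rebuild from single mutants outcrossed at least four times, keeping him-6 homozygous and balancing mus-81 over GFP-marked hT2. Freeze it early, since him-6 destabilises the genome. Maintain it by picking green animals, and score eggs from their non-green daughters, as later generations fluctuate. Hatching near your original value would implicate the nT1 stock. Confirm that the homozygotes propagate, and ideally repeat with a second allele.

If nothing hatches that way either, your original line may have picked up a suppressor that you crossed away, since low viability selects strongly for one. Thaw the earliest freeze and score it beside the current stock. Much lower hatching would point to adaptation, although a similar result could just mean that the suppressor arose before freezing. You can also cross the old line to N2, re-isolate ten or more doubles by genotyping and score each separately. Getting both dead and viable broods supports a segregating suppressor. If all give about 16%, suspect the balancer or an enhancer that came with it, and backcross it to N2 before using it again.

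Also, if you sequenced only the new isolates, check several individuals from the old line. A lingering wild-type copy of either gene would be strongly favoured, so use primers inside any deletions as well as flanking them. If the results stay ambiguous, whole-genome sequencing of the old and new lines should give you candidates, and making the mutations afresh in N2 by CRISPR would test the phenotype in a clean background.

Freeze the old line and all three isolates now. When comparing them, remember that the non-green daughters had maternal HIM-6, unlike the old stock, which should, if anything, make them healthier. For now, report both results, naming nT1 as a possible contributor to the zero, and don't call the genotype completely lethal.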